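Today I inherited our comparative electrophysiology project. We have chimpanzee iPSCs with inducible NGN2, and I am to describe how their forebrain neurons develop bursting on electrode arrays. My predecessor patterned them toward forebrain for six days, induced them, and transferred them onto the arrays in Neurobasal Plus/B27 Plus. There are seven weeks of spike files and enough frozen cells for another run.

Spike files arise whenever neurons fire near electrodes, whatever region those neurons represent. Human NGN2 neurons transferred straight into Plus drift posteriorly even after patterning, so I cannot assume these files describe forebrain.

I will rerun with patterning still ahead of induction, use standard Neurobasal and B27 lacking vitamin A for the first seven days on the arrays, and only then feed Plus. Because I am extrapolating from human cells, sister wells will get Plus immediately, late or never. At two weeks, I will look for retained FOXG1 and TBR1 with little HOXA1.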